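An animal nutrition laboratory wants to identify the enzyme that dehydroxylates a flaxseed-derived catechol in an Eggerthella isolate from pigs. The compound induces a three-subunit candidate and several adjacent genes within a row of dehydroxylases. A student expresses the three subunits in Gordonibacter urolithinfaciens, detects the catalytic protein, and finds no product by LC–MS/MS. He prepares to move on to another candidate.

1. What would crossing off this candidate get wrong?

It would treat a possibly incomplete system as the wrong enzyme. Eggerthella-type dehydroxylases can accumulate in inactive form when maturation or electron-transfer partners are missing, and the host cannot be relied on to supply them.

2. What belongs in the next insert?

He should include the regulators and every co-induced neighbor, regardless of predicted function. He should also search the ends of the row for shared accessory genes, which may show no induction. These must come from the same cluster, since another set may not fit. He should then repeat the product assay and attempt deletions only once it is positive.

3. Why not simply add the likely chaperones?

Gene labels predict necessity badly. The dopamine enzyme can spare its predicted membrane anchor but needs all of dadhD–H, including genes labeled helicase-domain and hypothetical. That detailed picture covers just one locus in one host, so he must determine the pig isolate's requirements by removing genes individually.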